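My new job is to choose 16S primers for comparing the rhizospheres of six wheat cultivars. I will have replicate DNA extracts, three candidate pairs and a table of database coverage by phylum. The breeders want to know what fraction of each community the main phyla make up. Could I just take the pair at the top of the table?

The table gives me a shortlist, and it can flag real losses, since mismatches at the 3′ end hinder extension. But the breeders want fractions, and coverage can point the wrong way on those. With forest soil and a 53°C annealing step, 967f/1391r looks poor for Bacteroidetes on paper and still gives them more of the reads than qPCR indicates. Something similar could happen around wheat roots, so a search for missing groups would be only half a check.

I need two scores for each primer, a weighted one and a plain tally of mismatches. They predict different gaps, and the tally can be nearer to what gets sequenced.

Most of my effort belongs at the bench. I'll sequence a few replicated extracts with all three pairs, then quantify total bacteria, the main phyla and any supposedly missed ones by qPCR from the same tubes. Group copies over total copies gives my comparison. An important phylum landing above or below it, beyond replicate scatter, calls for a mock community in both assays. I'll choose on qPCR agreement, richness at matched depth and low wheat organelle reads.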